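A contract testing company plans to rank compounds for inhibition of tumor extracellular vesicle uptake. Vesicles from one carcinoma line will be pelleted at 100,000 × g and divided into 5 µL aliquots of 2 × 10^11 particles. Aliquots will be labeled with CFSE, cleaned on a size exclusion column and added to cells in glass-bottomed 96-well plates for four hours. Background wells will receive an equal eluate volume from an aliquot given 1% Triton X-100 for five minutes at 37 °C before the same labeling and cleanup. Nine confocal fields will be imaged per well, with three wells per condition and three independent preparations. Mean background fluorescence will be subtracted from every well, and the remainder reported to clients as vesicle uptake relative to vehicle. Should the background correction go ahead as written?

The subtraction is valid only if Triton removes the vesicle signal while leaving the other fluorescence roughly unchanged.

Free dye is a small concern, since both samples pass through the column. Triton micelles are much smaller than vesicles, so a suitable column should also remove most detergent. Matching eluate volumes is right, because matching particle counts after lysis would inflate the background. Your replication is reasonable, but it cannot reveal a bias shared by every preparation.

The less secure assumption is that 1% Triton destroys these vesicles. That concentration usually suffices, but solubilization depends on the ratio of detergent to lipid, and your aliquots are very concentrated.

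A 100 nm vesicle has a surface of about 31,000 nm². With two leaflets and 0.6 nm² per lipid, it holds 2 × 31,000 / 0.6, or roughly 10^5 lipids. An aliquot then contains 2 × 10^11 × 10^5 = 2 × 10^16 lipids. If the final volume stays near 5 µL, 1% Triton supplies 50 µg, and 50 µg / 625 g/mol = 80 nmol. Multiplying by Avogadro's number gives about 5 × 10^16 molecules, so the ratio is about 5/2, or 2.5 per lipid.

That is marginal for membranes rich in cholesterol and sphingomyelin, especially in five minutes. Warmth helps, and some counted particles may not be vesicles, but larger vesicles would raise the demand. Surviving vesicles or large fragments could therefore be labeled, elute with the vesicle fraction and enter cells, making part of your background real uptake.

Subtracting a common value would preserve the order of compounds within a plate but distort the percentages. If vehicle read 100, a compound 60 and true background 10, inhibition would be 40/90, or 44%. An inflated background of 40 would make it 40/60, or 67%.

I would not use the correction as written. Dilute the background aliquot tenfold in 1% Triton, and process the intact aliquot at the same volume and dye concentration. Before reporting results, confirm that fluorescence in the vesicle fraction has reached a floor that additional detergent does not lower. I expect a lower background, though incomplete lysis remains a plausible risk rather than an established fault.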